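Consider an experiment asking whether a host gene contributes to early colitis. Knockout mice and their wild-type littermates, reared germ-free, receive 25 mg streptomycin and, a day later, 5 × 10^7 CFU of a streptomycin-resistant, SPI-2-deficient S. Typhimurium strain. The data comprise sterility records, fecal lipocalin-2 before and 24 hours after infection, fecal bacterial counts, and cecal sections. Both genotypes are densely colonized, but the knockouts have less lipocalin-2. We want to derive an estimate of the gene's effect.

Begin with what produces a reading. Salmonella colonizes the lumen and invades using SPI-1, and the responding host releases lipocalin-2. Resident microbes that survive pretreatment can influence this process. As a bookkeeping model, write

y = b + g + m + e,

where y is log10 lipocalin-2, b is the wild-type response without residents, g is the knockout effect, m is the contribution of the surviving community, and e is individual variation. Subtracting the wild-type mean from the knockout mean gives a difference D, whose expected value is

g + (m in knockouts − m in wild types).

In SPF mice, m can be large. Streptomycin can leave a community in which a SPI-2 mutant grows densely yet causes little day-one inflammation, and colony differences can then imitate g. That is when one would pretreat with 20 mg oral ampicillin 24 hours ahead, provided the strain was already resistant.

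These animals, however, are germ-free. There is no community for either drug to reshape, so m is zero in both groups and D estimates g directly. Changing antibiotics would gain nothing, and the ordinary analysis applies.

1. Confirm from the records that the mice were sterile and had low lipocalin-2 before infection.
2. Check that bacterial loads are comparable between genotypes.
3. Take log10 of each mouse's day-one lipocalin-2 and calculate D.
4. Calculate SE = √(s₁²/n₁ + s₂²/n₂), using each group's standard deviation s and size n. This assumes independent animals, so include cage in the model if values cluster by cage.
5. Form the confidence interval D ± t × SE with Welch's degrees of freedom. Raise 10 to D and to each limit to obtain the knockout-to-wild-type ratio and its interval.
6. Score the cecal sections blind.

An interval wholly below one, supported by milder histology, indicates that the gene promotes early inflammation under these conditions.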